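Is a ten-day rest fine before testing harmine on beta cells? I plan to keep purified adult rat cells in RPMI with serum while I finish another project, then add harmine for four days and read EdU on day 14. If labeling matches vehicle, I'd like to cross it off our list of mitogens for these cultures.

You could cross off an active compound that way. In serum-free Ham's F10, purified adult rat beta cells stay viable but lose their proliferative response to methylprednisolone by day 6. They respond when started by day 3, and uninterrupted dosing from day 1 sustains DNA synthesis for two weeks. That hasn't been established for harmine in RPMI, but don't assume you're exempt. A late-start negative would need repeating. Add harmine and vehicle on day 1, with methylprednisolone wells alongside, renew every 72 hours, and label with 10 µM EdU on days 11–14.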